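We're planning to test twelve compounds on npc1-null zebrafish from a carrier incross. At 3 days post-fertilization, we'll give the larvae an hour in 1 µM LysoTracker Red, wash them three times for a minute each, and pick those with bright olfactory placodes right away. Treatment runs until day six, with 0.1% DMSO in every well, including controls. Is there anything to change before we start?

Solvent effects would be most people's first question, but your DMSO is low and matched throughout.

Look instead at the few minutes between labelling and choosing. Quick washes remove the label around a specimen, while the label inside takes much longer to go. If the groups differ in that slow step, you are choosing before the difference has developed.

Three quarters of your larvae will be siblings, and at that moment they'll be almost as bright as the mutants. Any that reach a compound well will look normal on day six, giving you a rescue that never happened.

At 3 days, npc1 mutants give themselves away by holding the dye for hours, probably because they have more lysosomal space. Add two hours in dye-free egg water after the washes, dark and at 28.5°C, which puts the sort just over three hours from the start. Check that wild types stained in parallel have gone dim, then take only larvae whose placodes are still strongly lit. Expect about a quarter. If far more qualify, change the water and give them longer before picking.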